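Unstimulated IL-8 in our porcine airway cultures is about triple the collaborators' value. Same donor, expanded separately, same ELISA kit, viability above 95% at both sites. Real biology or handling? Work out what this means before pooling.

My best bet is handling. With the same donor, a threefold gap probably reflects sampling or separate expansion. The cells may really be secreting more, since high viability doesn't exclude stress or senescence. I shouldn't pool the raw values yet.

First I'll compare collection details: apical versus basolateral sample, volume, insert area, time since feeding and culture age. Converting to pg per cm² over the same interval may remove the gap. Then we should swap frozen supernatants and assay both sets at both sites with a shared standard. If identical samples read differently, it's the ELISA, and we need to align standard preparation and dilutions.

If the gap follows the samples, I'll compare passage, serum lot, hydrocortisone and EGF, and test for mycoplasma and endotoxin. I'll also ask what oxygen level each site uses, since pig airway cells grown long term at ambient oxygen can secrete more baseline IL-8 than those at 2% while looking equally healthy. Recent washing or TEER measurement can also raise IL-8. Failing an obvious explanation, we'll exchange cells and run both stocks in one incubator and medium batch, with at least three cultures each and a 24-hour collection. A difference that follows the stock implicates expansion history, and means restarting from a shared early bank under matched conditions, including oxygen.

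For existing data, I'll include site in the model and combine treatment effects only if they agree, checking absolute increases too because our higher baseline can shrink fold changes. Either way, two expansions still count as one donor.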